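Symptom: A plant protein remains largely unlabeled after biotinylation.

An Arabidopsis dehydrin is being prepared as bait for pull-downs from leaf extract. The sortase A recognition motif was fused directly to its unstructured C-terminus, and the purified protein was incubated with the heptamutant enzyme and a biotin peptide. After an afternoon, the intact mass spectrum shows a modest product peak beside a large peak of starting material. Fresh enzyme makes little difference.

Such spectra can arise when several aspartates and glutamates sit immediately before the motif. They can slow ligation even in a fully flexible tail, possibly by hindering the motif's leucine from entering the enzyme's pocket. Replacing the enzyme leaves that obstacle in place.

Read the five or so residues preceding the motif. If they are strongly acidic, reclone with one glycine between them and the motif, retaining the usual glycine after it. With abundant partner, expect most of the protein to react over about four hours at room temperature. A ten-residue glycine-serine spacer can cut this to roughly half an hour, at the cost of more foreign sequence.

These timings rest on little evidence, and charge is not a proven cause, so check the repair using your biotin peptide at its working concentration. Take half-hourly samples for four hours. In each deconvoluted spectrum, divide the product area by the combined areas of product, substrate and hydrolyzed protein, grouping solvent adducts with their parents. Harvest at the plateau, and confirm that the bait behaves like native dehydrin in a functional assay.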